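At 5 mM, the reducing agent TCEP can make a healthy succinate transporter look dead. It is added to protect the protein, but it outnumbers the substrate thousands of times and probably occupies the binding site, although acidification may contribute.

Buffer salt can mislead in a comparable way. By an unknown mechanism, it can stop an engineered bacterial light-harvesting complex from assembling without calcium, suggesting a requirement that vanishes at low salt. In each case, the effect of a plentiful additive is mistaken for a property of the protein.

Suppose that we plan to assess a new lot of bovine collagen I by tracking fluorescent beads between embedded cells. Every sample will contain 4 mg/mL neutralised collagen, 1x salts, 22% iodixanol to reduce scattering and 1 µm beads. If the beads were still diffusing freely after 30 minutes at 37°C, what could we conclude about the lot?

All samples share one concentrated ingredient that is never varied, so its influence would be charged to the collagen. Iodixanol takes the place of TCEP or salt, and setting takes the place of transport or complex formation. We could reject a perfectly good lot.

The result would in fact say nothing about quality. Iodixanol at just 3% can prevent sound collagen from gelling, and the same material gels after dialysis. Unlike TCEP, it cannot be cut tenfold and still do its job, so add it after setting.

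1. Neutralise the collagen on ice, leaving iodixanol out of the mix and all suspensions.
2. Cast 1 mm layers and hold at 37°C for 30–60 minutes. Judge setting now, by tilting.
3. For imaging, overlay isotonic iodixanol medium, exchange it two or three times and allow about an hour to equilibrate.
4. Before trusting soaked gels, compare cell-free untreated, soaked and premixed samples by rheometry, since soaking has not been validated.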